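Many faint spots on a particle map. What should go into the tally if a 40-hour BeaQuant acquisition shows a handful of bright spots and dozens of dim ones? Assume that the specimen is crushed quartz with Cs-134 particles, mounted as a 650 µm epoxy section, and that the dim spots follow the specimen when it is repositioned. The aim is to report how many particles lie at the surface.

Some of the dim spots may be air pockets. In epoxy this thick, surface pockets give weak hotspots even far from any particle. Repositioning cannot expose them, since they move with the mount. Energy spectra do not seem to distinguish them either, although that is less settled.

The main remedy is to polish the section to less than about 100 µm and measure again. Pockets then give almost no false spots. The figure is approximate, but regard anything thicker as vulnerable. Dust and electronic artifacts can survive thinning.

To screen the new acquisition, or the old one if the mount must stay thick, proceed as follows.

1. Overlay an electron microscope image on the map and mark the spots that coincide with voids.
2. Choose a few particles confirmed by elemental mapping, including dim ones. Also choose a few visible pockets well away from particles, and an undamaged blank area.
3. Export the timestamped events for these references and for the doubtful spots. Retain the start of the acquisition, which is when pocket counts change.
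4. Divide the 40 hours into 25 bins of 96 minutes. For each spot, plot the counts in each bin divided by its total. A constant source scatters around 4%.
5. Compare the groups. On average, Cs-134 particles are steady, pockets increase for about 4–10 hours before leveling off, and dust and electronic signals decline. Both kinds of artifact fluctuate much more than particles.

The references are essential because real grains are not guaranteed to stay flat in a thick mount. Accuracy for an individual spot is also unproven, so describe any rejection as probable.

If the pockets rise while both the particles and the blank remain level, drop the rising spots from the tally. With any other pattern, reject nothing for rising, and take the tally from a thinned section.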